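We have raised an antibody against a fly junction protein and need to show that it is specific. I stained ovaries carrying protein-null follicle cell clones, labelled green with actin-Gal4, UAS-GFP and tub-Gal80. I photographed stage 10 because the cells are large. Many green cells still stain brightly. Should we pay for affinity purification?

First repeat the comparison in chambers younger than stage 6. Later on, actin-Gal4 can apparently escape Gal80, so your brightly stained green cells may still carry the gene. This leak is unquantified, so look for it in matched flies without FLP.

If you need stage 10, identify null cells by loss of ubiquitin-driven nuclear GFP beside a twin spot. Tease ovarioles apart with needles and fix before pipetting, because injury can erase GFP and staining together, falsely suggesting specificity. Check for such patches in identically handled ovaries that cannot make clones.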